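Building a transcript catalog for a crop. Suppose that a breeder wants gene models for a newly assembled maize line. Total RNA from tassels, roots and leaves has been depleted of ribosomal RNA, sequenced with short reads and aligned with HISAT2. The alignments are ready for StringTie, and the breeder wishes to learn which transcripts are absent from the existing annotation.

Screen the alignments first. HISAT2 can invent an intron by dividing an unspliced, slightly mismatched read between nearby repeat copies, especially in libraries rich in intronic or transposon RNA. Such junctions can pass motif, overhang and replication filters. Run EASTR on each sample and the guide annotation to flag junctions whose two flanks resemble each other and occur repeatedly in the genome. Remove their supporting alignments, then assemble. In plants, expect unannotated introns to fall by a few percent. Flags indicate probable artifacts, so inspect any losses in tandem gene families.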